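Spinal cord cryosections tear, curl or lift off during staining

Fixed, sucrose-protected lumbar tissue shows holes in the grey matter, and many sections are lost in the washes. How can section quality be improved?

Holes in the grey matter are most likely ice crystal damage from slow freezing or incomplete cryoprotection, while section loss usually reflects poor drying or adhesion. Examine a freshly cut section before staining. Many rounded holes suggest ice, parallel tears suggest the blade, and damage appearing only after washes points to adhesion or fixation.

1. Cryoprotect fully. Leave cords in 30% sucrose at 4°C until they sink, usually one to two days, then allow another night. Blot off the sucrose and equilibrate in OCT for 30 minutes, since a liquid film makes tissue separate from the block.

2. Freeze quickly. Use a small mould in isopentane chilled on dry ice to about −40 to −50°C, and store it sealed at −80°C. Avoid freezing in the cryostat or directly in liquid nitrogen.

3. Check fixation if the tissue is soft or crumbly. Perfuse with fresh 4% paraformaldehyde and postfix for four hours to overnight, as your antigens allow. Dissect without stretching or pinching the cord.

4. Adjust the cutting. Equilibrate the block for 30 minutes at about −20°C and cut at 14 to 20 µm with a fresh blade. Go a few degrees warmer for shattering and colder for compression. For curling, reset the anti-roll plate or guide the OCT border with a cold brush. Removing the dura beforehand reduces dragging.

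5. Improve adhesion. Collect onto fresh, room-temperature charged slides such as Superfrost Plus, and dry for one to two hours before freezing or staining. Let stored slides warm in their closed box, then dry them again. Try gelatin-coated slides if losses continue.

6. Wash gently. Use still buffer in a jar, keep Triton at 0.1 to 0.3%, and avoid boiling antigen retrieval where possible.

If sections still lift, cut at 30 to 40 µm and stain them free-floating, which works very well for cord. Existing ice damage cannot be reversed, so test the freezing on a spare segment first.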